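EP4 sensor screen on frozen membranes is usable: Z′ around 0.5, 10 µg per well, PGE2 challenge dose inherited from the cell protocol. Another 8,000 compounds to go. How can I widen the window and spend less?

I'd start by retitrating PGE2 on the membranes, since your inherited dose may well be too low. EP4 can lose affinity when cells are broken, so plan for an EC50 roughly 10 to 30 times higher. That may not hold in every prep, so check with eight half-log points from 0.3 to 1,000 times the cell EC50, with intact cells alongside. Assuming you want antagonists, challenge at about the membrane EC80. If the inherited dose is below that, raising it widens the window. If it's saturating, lowering it costs a little Z′ but reveals weaker competitive hits.

On one plate, cross that PGE2 curve with 2.5, 5 and 10 µg of membrane at your screening DMSO concentration. A ratiometric window shouldn't shrink much with less protein until background matters, so you may halve your usage. Confirm the best condition with at least 16 wells each of challenge alone and challenge plus a reference antagonist, aiming for Z′ of 0.6 on two days. Antagonists can lose affinity too, so make sure the reference still blocks fully, and confirm hit potencies in intact cells.

Reducing scatter is often the cheaper gain. Read each well before and after PGE2, normalize to its own baseline, lengthen the integration and keep membranes mixed while dispensing. The baseline also flags optical interference. If the window remains small, try membranes from a better-responding clone.

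For larger savings, move to 20 to 30 µL in 384-well plates if you haven't already, and titrate the substrate if this is BRET. Screen once and retest hits in triplicate. Pool enough membrane in single-use aliquots to finish, about 60 mg at 5 µg per well including controls and dead volume, and rerun one old plate to check comparability.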